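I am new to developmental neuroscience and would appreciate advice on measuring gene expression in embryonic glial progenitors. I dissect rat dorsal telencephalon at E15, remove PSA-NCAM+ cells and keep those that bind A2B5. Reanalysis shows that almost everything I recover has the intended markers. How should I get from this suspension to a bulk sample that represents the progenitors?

Most people would trust that reanalysis and extract immediately, yet postmitotic neurons in this tissue meet both criteria. Only around a fifth of your cells are likely to be non-neuronal, however tightly you gate.

Let differences in adhesion and survival separate them. Use fibronectin/laminin-coated dishes and serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, where neurons fare badly. Remove unattached cells through two passages in roughly seven days. The approach is not widely tested, so stain for βIII-tubulin before and afterwards. Extract when it is undetectable, remembering that your measurements describe cultured progenitors.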